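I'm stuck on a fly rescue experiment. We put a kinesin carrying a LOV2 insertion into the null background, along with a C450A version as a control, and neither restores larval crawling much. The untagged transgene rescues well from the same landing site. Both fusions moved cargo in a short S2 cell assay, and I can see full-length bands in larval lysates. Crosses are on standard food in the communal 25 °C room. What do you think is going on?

My best bet is that the insertion itself weakens the motor. Both fusions fail, while the untagged rescue largely clears the landing site and background. A kinesin with reduced run length or force, or faulty autoinhibition, could still move cargo across an S2 cell yet fail in a long axon.

Next is too little motor in the nerves, which a full-length band in whole larvae doesn't exclude. Third is temperature: LOV2 insertions can make proteins thermosensitive, with or without C450A. That becomes more plausible if your S2 imaging was done below 25 °C. Fourth is room lighting. C450A can't form the normal light-induced adduct but can still switch under hours of blue light, so its failure doesn't rule light out. Whether dimmer room light does this in larvae is uncertain.

I'd set up both fusions, the untagged rescue and the null at 18 and 25 °C, with a logger beside the vials. Keep them dark to remove light as a variable for both fusions, with an extra 25 °C set under your usual lighting. Match larvae by stage, since development takes about twice as long at 18 °C, and score about 20 per group at their rearing temperature under red light. Blot dissected nervous systems against a dilution series of the untagged rescue, and stain fillets for kinesin and a cargo marker such as CSP.

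Normal kinesin levels with cargo jams, or motor stranded in cell bodies, point to impaired function. Try another surface loop or add two or three flexible residues at each junction. If protein is low, try two transgene copies. If rescue returns at 18 °C, rear and test them cooler. If darkness alone restores it, keep the vials covered.

Before injecting new constructs, compare their velocity and run length with the untagged motor, depleting endogenous kinesin by UTR-directed RNAi. If you didn't deplete it originally, it may have supplied the movement you saw. Should no insertion rescue, fall back on a terminal tag and control the motor through light-induced trapping or cargo recruitment.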